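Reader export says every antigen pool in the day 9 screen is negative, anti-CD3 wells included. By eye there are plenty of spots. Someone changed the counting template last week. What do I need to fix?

The new template is almost certainly rejecting real spots or looking in the wrong place. Save the original images and export, then recount with the previous template, which you may be able to recover from an older run. You shouldn't need to repeat the assay.

If you have to rebuild it, open an anti-CD3 well with the counting overlay on:

- If spots are visible but unmarked, lower the intensity threshold and minimum size, then check the maximum size, gradient and color channel.
- If the counting circle is tiny or off center, correct the plate type, alignment and area of interest.
- If spots are counted but the export says negative, check the plate map, background subtraction and positivity rule. Assigning anti-CD3 as the negative control would make everything negative.
- If crowded wells return zero, have them reported as too numerous to count.

Tune on medium-only wells and a few with moderate, distinct spots, since anti-CD3 wells are often confluent. Check five or six against manual counts, then apply the same settings across the screen. If the saved images are poor, reset the exposure and rescan. Colorimetric plates keep for months when dry and dark, so counting under a dissecting microscope is also an option.

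Lock the corrected template and recount anything else read since the change.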